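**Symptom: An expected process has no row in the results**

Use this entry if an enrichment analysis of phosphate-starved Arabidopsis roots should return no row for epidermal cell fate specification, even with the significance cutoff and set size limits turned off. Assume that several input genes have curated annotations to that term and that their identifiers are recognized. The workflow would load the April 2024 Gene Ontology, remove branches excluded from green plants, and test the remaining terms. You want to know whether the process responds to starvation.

**Cause:** The term was removed before testing. In this release it descends from epidermis development, which is marked as never occurring in green plants. Deleting that branch takes the curated Arabidopsis annotations with it, so the missing row says nothing about starvation. Relaxing thresholds cannot recover it.

**Action:** Look for all such losses, since their extent is still an open question.

1. Reload the intact ontology and list what the filter removes, with "regulates" links switched on and then off.
2. Intersect each list with manually curated green plant annotations.
3. If few terms match, examine their sources. Move annotations to appropriate plant terms where available, keep biologically sound terms as exceptions, and drop annotations without support. Remove the other listed terms.
4. If many valid annotations match, form the vocabulary from curated plant terms, terms exclusive to plants and every ancestor of either. This brings in some animal terms and misses unannotated plant ones, so inspect it for both.

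Rebuild the annotations for the input and background genes alike, rerun the enrichment, and interpret the new table.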